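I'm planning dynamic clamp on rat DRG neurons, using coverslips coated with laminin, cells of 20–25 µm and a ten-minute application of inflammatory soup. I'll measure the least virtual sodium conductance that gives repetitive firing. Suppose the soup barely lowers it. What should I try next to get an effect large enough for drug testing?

Best answer: You would be looking for a fall in one narrow subgroup, so ask how high that subgroup starts. Anything that begins close to where a treatment would take it changes little, even when the treatment is working.

Small DRG neurons happen to sit near the tipping point for repetitive firing. A weak shift in yours could send you troubleshooting perfectly good soup.

Try somata above 30 µm next, choosing those that fire transiently until you add conductance. Expect their threshold to fall by about half or more, compared with 10–30% in small cells. Those estimates are thinly supported, so confirm them in a vehicle pilot. Measure from −65 mV at each condition's own rheobase, counting more than three spikes as repetitive. Divide by capacitance and analyse before minus during, since the threshold can reach zero, and keep any cells in which it does.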